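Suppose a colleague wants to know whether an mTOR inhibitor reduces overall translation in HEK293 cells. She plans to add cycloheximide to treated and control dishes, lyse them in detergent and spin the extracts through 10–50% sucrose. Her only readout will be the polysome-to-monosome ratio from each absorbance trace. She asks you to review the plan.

These traces arise mostly from ribosomal RNA absorbing ultraviolet light as subunits, monosomes and polysomes pass the detector. Formaldehyde fixation becomes worth considering when you want to locate a small noncoding RNA among those peaks, since a native gradient can miss its association with ribosomes. Your colleague is measuring only the ribosomes themselves, and strong fixation would broaden the peaks she needs to separate. Her plan is sound. She should run the gradients unfixed, subtract the baseline consistently, divide the polysome area by the 80S area, and compare treated cells with controls.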